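An inactive enzyme mutant is meant to reveal whether a cell's behaviour needs catalysis. One such mutant of RNase L fails to restrain migration, yet a version inactivated another way succeeds. The first possibly has a second fault, in shape or partner binding.

A Legionella adaptor deletion is likewise meant to reveal which proteins need help with export. In stationary cultures it also destabilises the exporter itself, so independent proteins seem to need help. Each tool overstates the need for what it was built to remove.

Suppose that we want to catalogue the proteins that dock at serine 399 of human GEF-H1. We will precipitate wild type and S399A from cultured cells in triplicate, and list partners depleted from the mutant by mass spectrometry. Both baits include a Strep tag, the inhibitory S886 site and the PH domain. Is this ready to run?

The catalogue rests on one supposedly selective change, so anything lost through a side effect will enter it too. S399A has such an effect: it increases S886 phosphorylation, which abolishes detectable IKKε binding. IKKε would be listed although it can bind without that serine, and other partners might be as well.

Before running, add S886A and S399A/S886A baits. Blot all four precipitates for phospho-S886, and normalise every partner to recovered bait. Compare S399A with wild type, and the double with S886A. Treat partners that return in the double as probably lost through regulation, and keep those missing on both backgrounds as docking candidates, pending a folding check.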